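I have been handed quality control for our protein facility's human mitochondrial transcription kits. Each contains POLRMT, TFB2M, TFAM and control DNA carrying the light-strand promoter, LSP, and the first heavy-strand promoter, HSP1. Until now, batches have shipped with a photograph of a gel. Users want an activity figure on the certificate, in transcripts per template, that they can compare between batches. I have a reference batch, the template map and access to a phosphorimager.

I need one label per transcript, so I will use an end-labeled RNA primer. Choosing it matters most, since poor priming could make a good batch look weak.

LSP's transcript opens with three identical bases. My instinct is to buy a dinucleotide, or to anchor a trimer on the first different base. Both instincts are wrong. The dinucleotide slips or picks up the +4 nucleotide too early and stalls, while the +2 to +4 trimer primes poorly. I want the homopolymer trimer matching +1 to +3, labeled on its 5′ phosphate. It also works at HSP1. The ranking is qualitative, rests on LSP and does not cover longer primers, so I will build in checks.

1. I will give the primer only the repeated nucleotide, where a ladder would reveal slippage. Separately, I will give it only the +4 nucleotide, which should add one base efficiently.
2. Since that product could still be a dead end, I will supply all four unlabeled NTPs and verify full length by denaturing PAGE.
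3. With about 100 nM template and 1 µM each of POLRMT and TFB2M, I will raise the primer until yield levels off, keeping it in excess over product.
4. I will titrate TFAM around 300 nM for LSP and 1 µM for HSP1, because too much inhibits.
5. I will sample while accumulation is linear, usually at 5–15 minutes, and keep free primer on the gel.
6. I will calculate primed transcripts per template as total primer concentration × (run-off counts ÷ total lane counts) ÷ template concentration. Activated LSP should give roughly 5–10.

The control DNA needs checking too. LSP needs only about 50 bp upstream, but HSP1 needs about 115 bp upstream and at least 95 bp downstream, or I will understate our TFAM's effect.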